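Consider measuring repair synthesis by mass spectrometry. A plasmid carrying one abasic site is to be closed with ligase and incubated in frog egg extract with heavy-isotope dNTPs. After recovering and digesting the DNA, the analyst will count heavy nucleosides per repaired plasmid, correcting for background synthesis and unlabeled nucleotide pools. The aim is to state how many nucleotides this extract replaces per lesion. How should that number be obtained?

Every patch distribution depends on the plasmid's starting topology as well as on the extract. If p(n) is the fraction of patches of length n, the corrected heavy count per repair is m = Σ n·p(n). Ligation produces relaxed circles, so this design yields only m(relaxed). In egg extract, negative supercoiling moves p(n) toward larger n, probably by altering protein assembly before incision. Hence m(supercoiled) is larger, even though incision releases the supercoils. No gain in instrument precision recovers the second mean from the first.

Both must therefore be measured. Split the ligation, and give 150 µg, at about 1.5 µg/µl, 0.5 µl of Supercoil-It HS gyrase in 1× buffer for three hours at 37°C. Mock-treat the remainder, phenol-chloroform extract and precipitate both, and verify them on a chloroquine gel. Since p(n) also varies with extract concentration, match protein and DNA between reactions, and let repair finish.

Calculate m(supercoiled) − m(relaxed). If it exceeds replicate scatter, publish two means for this abasic substrate, each labeled by topology.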